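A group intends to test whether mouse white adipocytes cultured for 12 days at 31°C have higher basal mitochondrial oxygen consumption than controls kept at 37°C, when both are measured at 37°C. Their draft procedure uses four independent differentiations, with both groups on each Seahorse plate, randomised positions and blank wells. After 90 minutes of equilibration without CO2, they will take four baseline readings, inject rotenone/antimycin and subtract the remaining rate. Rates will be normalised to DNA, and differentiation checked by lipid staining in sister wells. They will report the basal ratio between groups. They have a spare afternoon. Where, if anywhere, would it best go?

Six degrees could change respiration by roughly half through reaction kinetics alone, so any lingering temperature difference would matter. But a well holds only a fraction of a millilitre and warms in minutes to tens of minutes. Ninety minutes of equilibration at the assay temperature is ample, and it also lets the plate shed CO2.

Could that interval erase the adaptation? Mitochondrial content and most respiratory proteins turn over across days, so little of what accumulated over twelve days should disappear. Rapid signalling effects may fade, but the question is specifically about what remains at 37°C. Four baseline readings will show whether the rate is still drifting.

Non-mitochondrial consumption can be an appreciable minority of the total and might differ between groups, but rotenone and antimycin allow it to be subtracted well by well. Blanks cover instrument background, and randomisation keeps edge effects from lining up with treatment. Adipocytes at ordinary densities should respire well above the blanks, and severe oxygen depletion would be visible in the traces they already collect. Oligomycin or an uncoupler titration would help explain a difference, but neither contributes to the basal ratio.

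The denominator deserves more thought. Protein per cell could change with cooling, which makes DNA the better choice, although DNA also counts undifferentiated cells that respire less. A shift from 60 to 80 percent adipocytes could raise the rate by up to a third, comparable to a plausible treatment effect. The lipid staining addresses exactly this. Since one plate cannot sit at two temperatures, the groups must be brought together after conditioning, and buoyant, lipid-rich cells can be lost in transfer. Sister wells handled alongside the assay wells will reflect that loss too.

Four independent differentiations give four paired ratios, enough to see a sizeable, consistent effect. A subtle one might remain uncertain, but another differentiation takes weeks, and an afternoon of extra technical wells would barely narrow the interval.

I see no additional experiment that earns the afternoon. They should run the procedure as drafted, with the sister wells sharing the same transfer, and spend the time elsewhere.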